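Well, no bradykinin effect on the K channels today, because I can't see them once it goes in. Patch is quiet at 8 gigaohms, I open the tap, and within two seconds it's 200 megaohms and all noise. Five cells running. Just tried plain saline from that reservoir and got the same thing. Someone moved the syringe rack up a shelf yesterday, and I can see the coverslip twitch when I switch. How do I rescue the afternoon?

Put the rack back down. The extra height is almost certainly causing a surge that moves the coverslip and breaks your seals, and the saline test clears bradykinin.

1. Set the flow to about 1 to 2 mL/min, matching fluid levels across reservoirs. If the rack must stay, use a roller clamp.
2. Clear any bubbles and aim the inlet away from the cells.
3. Anchor a fresh coverslip with vacuum grease or a harp.
4. Switch with an open pipette near the glass, adjusting until nothing moves.
5. Seal with saline already flowing, and try a saline-to-saline switch before bradykinin.

If seals still fail, stop perfusion and gently pipette in a tenth of the final bath volume of 10× bradykinin, far from the cell.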